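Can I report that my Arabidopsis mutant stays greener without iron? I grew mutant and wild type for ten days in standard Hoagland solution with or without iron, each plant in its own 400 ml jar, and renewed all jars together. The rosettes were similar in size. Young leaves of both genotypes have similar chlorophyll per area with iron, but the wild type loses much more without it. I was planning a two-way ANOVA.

**Best answer:** Yes, go ahead with that analysis. Extra greenness can mislead when one group has more plants sharing its solution, or receives less manganese and zinc in the recipe. Those metals enter through the uptake system that iron starvation induces and seem to deepen chlorosis, so a smaller ration can pass for tolerance. Your plants each had 400 ml of the standard recipe to themselves. Their supply was ample and equal, and the ordinary reading holds.

Fit chlorophyll per area against genotype, iron treatment and their interaction. Treat each jar as one replicate, averaging any discs taken from the same plant, and inspect the residuals as usual. The interaction tests your question, which is whether withdrawing iron costs the mutant less chlorophyll than it costs the wild type. Report that difference with its confidence interval and plot the individual plants.

If the interaction supports what you see, say that the mutant is less chlorotic under these conditions. There is no reason to regrow the plants in a different layout.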